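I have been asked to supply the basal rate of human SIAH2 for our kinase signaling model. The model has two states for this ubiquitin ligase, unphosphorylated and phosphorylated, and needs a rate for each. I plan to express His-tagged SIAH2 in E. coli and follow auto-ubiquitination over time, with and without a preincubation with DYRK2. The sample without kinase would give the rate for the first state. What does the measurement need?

Above all, I need to treat some SIAH2 with lambda phosphatase and see whether its rate falls. Leaving out DYRK2 does not establish that the ligase is unphosphorylated. Its plant relative SINA2 comes out of E. coli carrying Ser/Thr phosphate that supports much of its activity in vitro. My own guess is that host kinases put it there. If SIAH2 behaves similarly, I would overestimate the rate of the unphosphorylated state.

I'll reserve some protein as purified and incubate two portions for two hours at 30 °C, one with phosphatase and one without. After removing the phosphatase, I'll give some stripped protein DYRK2 and ATP for an hour, with kinase-dead DYRK2 alongside. Equal amounts of every sample go into a phospho-Ser/Thr blot, a His blot and the time course, where I'll check that DYRK2 isn't itself ubiquitinated.

If signal and rate drop and then recover, phosphate supports the activity. If either drops below the mock, the model gets the dephosphorylated protein's rate as its basal parameter.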